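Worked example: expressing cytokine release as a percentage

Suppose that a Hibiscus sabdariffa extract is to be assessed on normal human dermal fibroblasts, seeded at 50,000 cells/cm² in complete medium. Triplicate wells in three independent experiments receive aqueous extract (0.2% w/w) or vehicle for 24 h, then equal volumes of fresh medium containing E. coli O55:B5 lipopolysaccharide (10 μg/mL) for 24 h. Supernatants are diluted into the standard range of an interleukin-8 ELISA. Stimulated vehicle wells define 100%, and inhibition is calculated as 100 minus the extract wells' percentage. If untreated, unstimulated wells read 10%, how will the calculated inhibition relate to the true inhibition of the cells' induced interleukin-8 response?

I start with what the 100% contains: 10 points of basal release and 90 of induced release. If extract wells read 55%, the calculation gives 45% inhibition, whereas the induced response has fallen from 90 to 45, or by 50%.

Could the extract lower the reading another way? Hibiscus is acidic, but at about 2 mg/mL I would roughly expect a few millimolar organic acid, which buffered complete medium should largely absorb. Substantial cell loss from acidity therefore seems unlikely, and a parallel viability reading would confirm that. Its polyphenols could also bind interleukin-8 or disturb the ELISA, but fresh medium, competing serum proteins, sample dilution and plate washes should leave little interference.

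I therefore expect calculated inhibition to track the true inhibition closely, at nine-tenths of its value, provided the extract leaves basal release unchanged. Complete suppression of the induced response would read as 90%. To correct it, I would divide the calculated inhibition by 0.9, using extract-only wells to check that the baseline has not moved.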